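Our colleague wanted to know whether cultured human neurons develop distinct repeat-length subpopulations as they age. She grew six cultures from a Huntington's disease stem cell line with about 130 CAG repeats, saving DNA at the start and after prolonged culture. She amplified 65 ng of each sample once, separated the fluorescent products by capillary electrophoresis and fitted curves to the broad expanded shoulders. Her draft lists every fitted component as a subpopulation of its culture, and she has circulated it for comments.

The draft needs evidence that each component returns when the same DNA is amplified again. Her input represents about 10,000 human genomes, but at comparable inputs from mouse brain, local expanded peaks can differ in position and height between PCRs. One possible reason is that very few long templates get copied in the opening cycles. A good curve fit describes only the products of that reaction, and the other cultures cannot confirm it because their distributions may truly differ.

The mouse evidence is slim, and its relevance to cultured human cells should be checked. I recommend the following revision.

She should begin with about eight independent PCRs on each of a few typical DNA samples. Repeated injections of one product will show how much scatter comes from the instrument alone.

Most importantly, every culture then needs its own replicate reactions, each run separately. Three to five is a provisional minimum. If the pilot standard deviation is s and she wants a standard error of d, she should use (s/d)² reactions whenever that is larger.

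The starting DNA supplies the baseline length and cluster width, which helps her avoid mistaking stutter teeth for populations. She should normalize each expanded-allele trace by its total area and add Gaussians to the envelope until roughly 98% is explained. Components can then be paired across reactions within a window much narrower than their separation.

The revised table should show how often each peak was detected, together with the mean and standard deviation of its position, height and area. Peaks that are sporadic or lost on averaging need a flag. If most are flagged, she should present each culture's averaged profile and expanded fraction.

Finally, she should retest some samples with about 200 ng, where true peaks should stay in place, and run defined mixtures of two repeat lengths to gauge how much the longer one is undercounted.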